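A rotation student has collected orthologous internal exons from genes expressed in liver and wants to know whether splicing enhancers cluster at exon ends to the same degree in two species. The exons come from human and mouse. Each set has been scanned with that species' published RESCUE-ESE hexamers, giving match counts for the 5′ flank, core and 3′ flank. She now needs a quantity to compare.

Start with how a match arises. A segment of L bases contains L − 5 hexamer windows. If a fraction p of windows carry a listed word, the count is p(L − 5). Density is therefore total matches divided by total windows, and enrichment is E = flank density / core density.

Now p is the sum of the local frequencies of all listed words, so E depends on the list as well as the exons. Words encoding amino acids that are scarce near boundaries pull E down, and the denominator cannot cancel that. This is the danger with the largely C-rich, A-poor zebrafish predictions, which run against their own species' boundary trends. Such a list calls for a checked common set.

Here the species are human and mouse. Both lists are A-rich and favour the amino acids preferred near boundaries, so that source of distortion is absent.

The student should keep her counts. She can calculate E for each flank in each species and compare the ratios, resampling orthologous genes to obtain confidence intervals.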